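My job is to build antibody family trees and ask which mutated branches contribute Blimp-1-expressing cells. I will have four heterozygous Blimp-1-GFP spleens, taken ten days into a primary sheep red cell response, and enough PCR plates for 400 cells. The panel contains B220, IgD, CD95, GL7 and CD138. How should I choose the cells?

Whatever I choose will eliminate candidates before I see their sequences. If a cutoff describes only ordinary positives, its mistakes will fall on one class, and the output will give no warning. Genome software can do this when a default read-depth filter rejects a real large deletion, leaving a patient looking like a carrier.

My default would be the GL7-high germinal center gate. But these cells seem to give up GL7 as Blimp-1 climbs, so I would miss mutated cells at later stages. A branch represented mainly by them could look unproductive.

I'll start with all B220-positive, IgD-low, CD95-positive cells and read GL7 together with GFP, using CD138, found mainly on bright cells, to divide dim from bright. Both GL7-positive reporter fractions go into plates. Where GL7 is low or absent, I'll take the bright cells, which are mutated, and leave the dim ones, which appear mostly germline. Conventional B220-intermediate plasma cells also stay out of the trees. I'll reserve a few wells for each rejected group to check those decisions.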